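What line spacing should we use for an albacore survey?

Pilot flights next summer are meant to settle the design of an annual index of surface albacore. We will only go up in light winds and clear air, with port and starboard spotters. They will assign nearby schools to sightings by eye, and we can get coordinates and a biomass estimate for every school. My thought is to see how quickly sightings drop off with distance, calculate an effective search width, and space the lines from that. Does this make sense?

Take the width from the amount of fish recorded at each distance. With juvenile southern bluefin, the number of sightings drops away from the line and their size rises, while total schools and biomass stay about flat to 6 nautical miles. If albacore turn out to be similar, a width based on sightings could understate the water you cover and lead you to scale up biomass needlessly.

1. Put every pilot school into an equal-width distance band using its own coordinates. Plot total schools, total biomass, sightings and schools per sighting.

2. Decide how large a decline would matter, and bootstrap whole transects for intervals. Give the two totals the deciding vote, since they are the same however schools are assigned to sightings. This is the most important step. If the intervals are too wide to tell, fly more pilot lines.

3. If the intervals exclude such a decline out to a distance w, provisionally adopt a strip transect reaching w on each side, with all sightings in it treated as equally detectable. That gives you a serviceable index, with no promise of beating distance sampling on accuracy. Use your own w and do not borrow the bluefin figure. If the totals slope down, reduce w or fit a detection function.

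4. Fix one edge rule, such as accepting the entire sighting when any of its schools is within w. Monitor the proportion of biomass this imports, as it needs to be similar between years.

5. Calculate the index as B/(2wL), where B is accepted biomass and L is distance flown. Present it as relative, because the proportion of albacore seen remains unmeasured. As surveys accumulate, verify that w/2 gives much the same trend.

6. Use the variation among pilot transects to choose the L that delivers your target precision. For a region of area A, parallel lines will be about A/L apart.

Lay out the lines at that spacing from a random start, keeping them at least 2w apart so that strips do not overlap.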